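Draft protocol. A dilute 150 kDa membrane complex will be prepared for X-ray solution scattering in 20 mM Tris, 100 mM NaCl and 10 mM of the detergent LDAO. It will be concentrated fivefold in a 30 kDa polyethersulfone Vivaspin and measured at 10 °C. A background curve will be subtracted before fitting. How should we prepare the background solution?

Comments. The background must match a liquid that has been through a filtration step. Additives that cluster can accumulate there, in amounts that their nominal size doesn't reveal.

Here LDAO should rise, so subtracting the starting buffer would leave micelle scattering to be fitted as protein.

Micelle mass against cutoff is no guide. The device matters: dilute dodecyl maltoside passes 50 kDa polyethersulfone, but accumulates on 30 kDa polyethersulfone and 50 kDa cellulose. Starting concentration matters too: your device passes 0.5 mM LDAO, but has a retention factor near 0.75 at 10 mM.

1. Estimate free LDAO as 10 × [1 + 0.75 × (5 − 1)] = 40 mM.
2. Concentrate protein-free 10 mM buffer identically.
3. Assay its feed, retentate and filtrate, and check that the amounts balance.
4. Use that retentate as the initial background, remembering that abundant protein may increase retention in the real sample.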